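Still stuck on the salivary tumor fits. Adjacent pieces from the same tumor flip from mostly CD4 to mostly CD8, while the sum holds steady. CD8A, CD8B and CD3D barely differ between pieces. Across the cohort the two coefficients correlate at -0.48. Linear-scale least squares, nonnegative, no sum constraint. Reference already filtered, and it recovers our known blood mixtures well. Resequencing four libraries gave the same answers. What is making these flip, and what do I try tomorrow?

This looks like collinearity, probably tipped by a few genes extremely expressed in the tumors. Your CD4 and CD8 profiles are so similar that the fit determines their sum well, but squared error lets those genes decide the split. Reference filtering and blood mixtures miss them because they can be moderate in blood. Steady CD8A and CD8B argue against a real flip, and resequencing would reproduce the same mismatch.

Tomorrow, bootstrap the signature genes about 200 times for a few discordant pairs. A strong CD4 versus CD8 tradeoff within each sample confirms the instability. Then try these in order:

- Find each tumor's most expressed signature gene, remove all those genes from every tumor and the reference, and refit. Repeat until the cohort correlation exceeds -0.3. That rough cutoff doesn't prove accuracy, so check that few genes were lost, discriminating markers remain and adjacent pieces agree.
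- Alternatively, use weighted least squares, weighting by inverse squared fitted expression with a floor to protect against low counts.
- Remove genes expressed by salivary epithelium, along with T cell state genes such as CCL5, GZMB and CCR7, or try a carcinoma single-cell reference.
- Shared genes may swamp the useful ones. Fit one merged T cell column, then estimate the CD8 share from CD8A and CD8B relative to CD3 genes. Avoid relying on CD4 itself, since macrophages express it.

A sum constraint won't help, because the sum is already stable. If adjacent pieces still disagree, report total T cells plus a CD8 marker score. Either way, check with CD3 and CD8 staining on a few pairs.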